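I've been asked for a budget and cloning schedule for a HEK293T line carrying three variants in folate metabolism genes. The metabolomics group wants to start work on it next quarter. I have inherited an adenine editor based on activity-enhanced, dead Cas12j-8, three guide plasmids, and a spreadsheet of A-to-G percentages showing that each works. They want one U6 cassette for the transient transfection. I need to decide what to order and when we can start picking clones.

The schedule depends on the cassette. I could budget for tRNAs and ribozymes, since losing RuvC stops array processing in vitro, but that would probably buy parts I don't need. In these cells, repeats and spacers alone should give roughly single-guide editing. I'll order that version: 3 × (36 + 20) + 7 = 175 bases for 20-base spacers, plus cloning ends. Support for it is still slim, so before picking clones I'll schedule a replicated pilot against the mixed plasmids, matching editor and total guide DNA. Processing elements stay a contingency, ordered only if the array falls behind.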